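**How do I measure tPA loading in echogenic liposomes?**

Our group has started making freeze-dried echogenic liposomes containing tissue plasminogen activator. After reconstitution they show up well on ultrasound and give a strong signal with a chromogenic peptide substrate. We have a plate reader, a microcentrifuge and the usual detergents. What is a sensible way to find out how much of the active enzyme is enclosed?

**Accepted answer**

Block the accessible tPA with excess PAI-1, and measure the activity left over. Enclosed enzyme is shielded from this protein inhibitor, yet in these liposomes it can still cleave small peptides. Simply comparing intact and lysed samples can therefore suggest zero loading in a usable batch.

Start with 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. Make these tubes at equal final volume, with a parallel set for free tPA.

| Tube | First addition | Second addition |
|---|---|---|
| A | Buffer | Buffer |
| B | Buffer | PAI-1 |
| C | Triton X-100 | Buffer |
| D | Triton X-100 | PAI-1 |

Use 0.5% Triton and two to four moles of active PAI-1 per mole of total tPA. Allow five minutes at room temperature after each addition. Dilute 40-fold and then serially in buffer with 1 mg/mL BSA. Add 100 µL to 100 µL of 2 mM direct peptide substrate, and take blank-corrected initial slopes at 405 nm within the proportional range. Avoid plasminogen-coupled assays, which miss the enclosed pool.

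**The percentage enclosed is 100 × B/A.** Quote the background, 100 × D/C, beside it, expecting a few percent.

Do not discard the run because B stays active. That signal is your measurement, provided it levels off as PAI-1 increases, D is much lower, and free tPA is nearly silenced. Strictly, it shows protection rather than residence in the lumen.

Not every lab sees the same behavior, so check how much lysis adds in yours. Correct C for Triton's effect on free tPA. If it still clearly exceeds A, substrate entry may be limiting, and you should use 100 × [1 − (A − B)/C] with the corrected value.

Centrifugation alone will overestimate loading, because surface-bound tPA pellets too.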